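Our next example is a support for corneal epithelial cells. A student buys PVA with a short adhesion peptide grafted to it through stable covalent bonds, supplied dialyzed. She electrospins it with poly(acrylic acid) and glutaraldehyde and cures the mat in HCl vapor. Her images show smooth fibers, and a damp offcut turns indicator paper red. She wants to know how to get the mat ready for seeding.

Most of you would wash out the acid with water or buffer, and here you would be right.

When would that get you into trouble? It happens when free peptide is simply stirred into the spinning solution. Curing then stabilizes the fibers while leaving the peptide able to leach, and washing reduces adhesion to that of plain PVA. Such blends need 12 hours in 1 M NaOH as their very first soak.

But look at what she bought. Her peptide is already bonded to the polymer chains, and curing ties those chains into a network. Water will not carry it away. Strong base has nothing to rescue and might damage the peptide or its linker.

So she washes with buffer, then with medium until the pH remains the same as fresh medium's. She sterilizes the mat, equilibrates it in warm medium and seeds. Because she used glutaraldehyde, she tests an extract for toxicity. She also confirms that cells withstand gentle shaking better than on identically washed, ungrafted PVA.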